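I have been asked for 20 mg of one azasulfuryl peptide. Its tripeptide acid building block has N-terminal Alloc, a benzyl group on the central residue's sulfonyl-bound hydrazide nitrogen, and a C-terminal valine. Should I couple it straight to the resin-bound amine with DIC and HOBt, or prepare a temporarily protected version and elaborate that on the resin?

Activating an acid on an unusual backbone gives other groups a chance to react, and the main product may then be a relative of the one I wanted. Azasulfurylglycine tripeptides can come apart at this stage, leaving just their N-terminal residue on the resin, probably following deprotonation of the sulfonyl-bound hydrazide nitrogen. Temporary Fmoc protection prevents this by replacing the hydrogen there.

In my building block, benzyl has already replaced that hydrogen, and fragments with a side chain in this position couple intact. The longer route would be useful for making many side-chain variants from one resin, but I need a single compound.

I will couple directly, with 1.25 equivalents each of acid, DIC and HOBt in DMF for 18 hours at room temperature. Then I will run the usual LC-MS on a cleaved sample, cap and continue.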